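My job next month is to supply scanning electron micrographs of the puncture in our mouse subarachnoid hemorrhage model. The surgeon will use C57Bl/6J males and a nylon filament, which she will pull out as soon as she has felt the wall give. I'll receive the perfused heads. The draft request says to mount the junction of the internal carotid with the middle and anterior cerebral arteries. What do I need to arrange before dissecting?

I need the hole itself, and nobody will have seen where the filament came out. Feeling the wall give doesn't place it at the junction. In mice the filament can go through the proximal intracranial carotid, or through the proximal anterior cerebral artery, so I could mount a perfect junction and throw away my subject.

Proximal punctures can make up half or more in freshly euthanized young females with blunted Prolene. I can't apply that figure to live males and nylon, though proximal injury does occur in life. This strain's sharp carotid bend might contribute, but filament properties might matter more, so I won't use the bend to predict a site.

I'll free the artery right from the carotid canal, keeping a middle cerebral stump and the proximal anterior cerebral artery attached, and scan along it from the proximal end. There is no assurance that the tear will survive dissection intact. I'll save every skull base so I can inspect the stump if I find nothing. Today I'll change the request to specify the whole intracranial segment.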